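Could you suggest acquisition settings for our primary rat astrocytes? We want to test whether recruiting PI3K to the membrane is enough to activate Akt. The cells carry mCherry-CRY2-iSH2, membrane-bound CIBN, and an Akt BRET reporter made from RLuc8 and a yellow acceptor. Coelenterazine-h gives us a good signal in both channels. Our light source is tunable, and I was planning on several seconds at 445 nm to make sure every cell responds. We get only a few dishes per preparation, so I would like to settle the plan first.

Change the stimulus to 490 nm for about 100 ms before you use any dishes. CRY2 can be activated well enough at that wavelength, whereas seconds of light near 440 nm can reversibly reduce the output of RLuc8 with coelenterazine-h. Cyan suffers more than yellow, so you could see apparent Akt activation for up to about two minutes even if Akt did nothing.

The measured ratio equals the undisturbed ratio times (1 − y)/(1 − c), where y and c are the fractions of yellow and cyan lost. For illustration, a 5% loss confined to cyan would add about 5% to your readout.

Work in this order.

1. Set a narrow band at 490 nm, with no tail reaching toward 440 nm. Try one 100 ms pulse at roughly 55 µW/cm², measured at the sample.
2. Find your astrocytes by their red fluorescence, since browsing with blue light would recruit PI3K prematurely.
3. Spend one dish on calibration. Dose is irradiance times duration, so you are starting at 5.5 µJ/cm². Keep the lowest dose that dependably moves mCherry out of the cytoplasm and onto the membrane.
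4. Reserve a dish with the reporter but no CRY2, add substrate, and pulse it identically. You need a flat ratio here. Even with cells in short supply, an unlit dish cannot replace this one.
5. Review both raw channels. Watch for cyan falling abruptly and returning within two minutes, and compare it with the reporter-only dish, since a real BRET increase lowers cyan as well.

These settings rest on limited evidence from HeLa cells, so steps 3 and 4 are your test in astrocytes. Redo them if you swap the enzyme, substrate, or light-sensitive protein. If you end up needing 445 nm, keep the exposure minimal, which may avoid the problem, and discard any frames in which the control has yet to recover.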